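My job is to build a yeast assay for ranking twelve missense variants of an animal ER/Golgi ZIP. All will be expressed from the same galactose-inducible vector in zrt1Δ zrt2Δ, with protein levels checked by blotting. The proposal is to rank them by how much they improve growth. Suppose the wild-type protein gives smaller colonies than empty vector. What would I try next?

Unequal abundance is the standard objection to a variant panel, but the blots will cover that.

The scoring assumes that more activity means more growth, although the activity only relocates a nutrient within the cell. Relocation has a cost at the source and possibly another at the destination. If either dominates, the scale runs in reverse.

For this protein, zinc goes from the secretory lumen to the cytosol. One insect relative slows this very host, apparently because the cytosol gets too much. If mine behaves likewise, dead variants could top my ranking, or I might abandon a usable assay as toxic.

I would next see whether the membrane-permeant chelator TPEN rescues wild type. High zinc is less helpful, since it could further weaken cells already burdened by a misfolded variant. I'll spot wild type and vector on galactose with and without 20 µM TPEN, reducing it if the vector is held back. The wild-type colonies must themselves enlarge. If they do, I'll run all twelve on both media, ideally beside a known transport-dead mutant, and provisionally rank activity by the size of the defect that TPEN relieves.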